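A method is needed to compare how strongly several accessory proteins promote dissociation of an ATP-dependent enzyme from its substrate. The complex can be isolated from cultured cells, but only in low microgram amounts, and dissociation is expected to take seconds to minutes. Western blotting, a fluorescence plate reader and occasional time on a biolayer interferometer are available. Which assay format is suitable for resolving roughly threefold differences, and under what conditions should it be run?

A single-turnover bead release assay with a quantitative western readout is the best fit, because it needs little material and can resolve threefold differences in rate.

Capture the complex through a tag on the substrate using magnetic beads, wash without ATP, and allow roughly 20 to 50 ng per sample. Use 25 mM HEPES at pH 7.5, 100 mM KCl, 5 mM MgCl2, 1 mM DTT and 0.02% Tween-20. Start release with 1 to 2 mM ATP, accessory protein and, if available, excess untagged substrate to prevent rebinding. Try each accessory at 0.1, 1 and 10 µM, since a single concentration confuses affinity with maximal activity.

Separate supernatants at 0, 20, 40, 90, 180 and 600 seconds. If half-times are below about 30 seconds, cool all reactions to 4 to 10 °C. Include buffer alone, ATP alone and accessory without ATP, and check that the substrate stays bound. Quantify released enzyme by fluorescent western against an input dilution series, then compare fitted rates from three independent preparations. Endpoints can hide differences.

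If ATP alone releases most of the enzyme quickly, isolation may have stripped bound ADP, hiding any accessory that speeds its departure. Try preloading with 10 µM ADP in the magnesium buffer for 10 to 15 minutes, then triggering with 100 µM ATP. This helps only if ADP departure is the regulated slow step, so check that preloading slows release and an active accessory restores it.

Interferometry is better if release remains too fast to sample, provided enough complex loads to give a clear signal, so use it to confirm the ranking. The plate reader becomes preferable for many conditions if the enzyme can carry a fluorescent tag.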